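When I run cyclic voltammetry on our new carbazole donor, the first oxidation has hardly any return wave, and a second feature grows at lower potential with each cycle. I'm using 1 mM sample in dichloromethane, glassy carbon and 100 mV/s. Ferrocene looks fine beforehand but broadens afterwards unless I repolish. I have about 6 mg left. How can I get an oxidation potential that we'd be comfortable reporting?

Your radical cation is almost certainly coupling, typically through free 3 and 6 positions, to give a more easily oxidized dimer or polymer that coats the electrode. Your best chance is to outrun that reaction with lower concentration and faster scans.

- Dilute to 0.1 to 0.2 mM to slow the coupling. At a molecular weight of 500, 3 mL needs only 0.15 to 0.3 mg.
- Record single cycles, polishing between them and reversing about 150 mV past the first peak.
- Try 0.5, 1, 2, 5 and 10 V/s in dry solvent with 0.1 M tetrabutylammonium hexafluorophosphate. Compensate for resistance and subtract blanks, since both distortions grow with scan rate.
- Add ferrocene at the end and reference on a freshly polished electrode.

If the return wave approaches the forward wave in size and the midpoint stays constant with scan rate, report that half-wave potential, averaged over three runs.

Otherwise, report the first-scan anodic peak against ferrocene, labelled irreversible, with the concentration, scan rate, solvent and electrolyte. That is perfectly acceptable for carbazoles. Pulse methods help at low concentration but don't remove the shift caused by the reaction, so if you need a thermodynamic value, try a microelectrode at hundreds of volts per second.

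Start by diluting any leftover CV solution, and you may not need the 6 mg at all.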